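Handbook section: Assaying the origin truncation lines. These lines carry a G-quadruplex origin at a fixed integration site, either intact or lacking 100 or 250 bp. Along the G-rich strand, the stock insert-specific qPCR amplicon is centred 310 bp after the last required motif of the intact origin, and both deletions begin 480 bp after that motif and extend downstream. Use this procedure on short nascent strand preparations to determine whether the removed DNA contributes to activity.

Both deletions begin beyond the amplicon, which therefore stays 310 bp from the motif in every line. Primers need relocating when an edit changes that spacing, since they would otherwise read different points on the nascent strand peak. These truncations preserve it, so the standard comparison applies.

1. Use the stock pair throughout, because it samples the same position in all three constructs.
2. Calibrate it and the control pairs on each line's genomic DNA, so that primer efficiency and copy number are accounted for.
3. Measure a strong endogenous origin in each preparation, and divide the insert's calibrated signal by that value. This allows for unequal strand recovery.
4. Assay a site about 5 kb away, because enrichment is meaningful only when it exceeds background.
5. Test at least two independent clones per construct, so that a peculiar clone is not mistaken for a deletion effect.
6. Report each truncation as a fraction of the intact origin, with no adjustment for deletion length. A reproducible decrease indicates that the removed DNA supports initiation at this site.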